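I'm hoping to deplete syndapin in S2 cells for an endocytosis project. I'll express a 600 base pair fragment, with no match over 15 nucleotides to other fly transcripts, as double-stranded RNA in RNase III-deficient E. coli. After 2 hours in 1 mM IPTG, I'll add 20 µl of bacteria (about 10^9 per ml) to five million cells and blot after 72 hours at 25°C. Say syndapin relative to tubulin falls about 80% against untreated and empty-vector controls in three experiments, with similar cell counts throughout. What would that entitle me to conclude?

Without RNase III, the bacteria accumulate long double-stranded RNA. S2 cells readily engulf E. coli, and RNA reaching the cytoplasm is cut by Dicer-2 into roughly 21-nucleotide guides. With no other match over 15 nucleotides, your fragment is unlikely to silence unintended transcripts appreciably.

You're adding about four bacteria per cell, so I'd ask whether an immune response or the burden of phagocytosis could lower syndapin by itself. But the empty-vector cultures get the same bacterial exposure, and your reduction holds against them. Similar cell counts and normalisation to tubulin argue against cell loss or uneven loading, and an 80% fall in three experiments is well beyond ordinary blot scatter.

You can conclude that the bacterially supplied dsRNA produces a reproducible, sequence-specific knockdown of syndapin protein, leaving about a fifth of the normal amount across the culture at 72 hours. That is a good basis for your endocytosis experiments, with the empty-vector cells as the comparison.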